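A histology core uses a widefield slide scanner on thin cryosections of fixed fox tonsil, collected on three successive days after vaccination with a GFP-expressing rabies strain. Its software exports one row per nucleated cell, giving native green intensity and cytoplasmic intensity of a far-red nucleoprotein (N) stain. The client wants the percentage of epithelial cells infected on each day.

Start with what puts signal into each column. An infected cell makes N and GFP, and on day 1 both are visible. From day 2, N accumulates while some cells containing it show no GFP. The probable reason is that inclusions are more stable than the soluble reporter, a property of the tissue that carries over to a scanner.

Among T epithelial cells, let B carry both signals and A carry antigen only. The antigen-positive percentage is P = 100(A + B)/T. A gate demanding both signals returns Q = 100B/T, and hence Q/P = B/(A + B).

This ratio begins near one and falls when antigen-only cells appear. The error therefore distorts the curve's shape, and calibrating on day 1 cannot remove it.

It follows that the core should report P. Scan whole sections, gate on N using unvaccinated and secondary-only slides, and keep GFP as a descriptive column.

Only qualitative evidence supports the divergence, so calculate A/(A + B) daily and confirm inclusions at higher magnification. P measures antigen carriage, which may outlast productive infection.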